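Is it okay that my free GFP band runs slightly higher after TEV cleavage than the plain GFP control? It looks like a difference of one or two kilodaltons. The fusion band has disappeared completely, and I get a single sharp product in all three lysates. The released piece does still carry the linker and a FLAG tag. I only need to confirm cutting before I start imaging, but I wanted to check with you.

Yes, that's what you should expect. A FLAG tag adds about 1 kDa, and the linker and leftover TEV site residues can easily account for the rest. FLAG is also quite acidic, which can slow migration a little more than its mass predicts.

Complete loss of the fusion band, with one sharp product in all three lysates, is good evidence of clean cutting, so go ahead with the imaging. Include a sample without protease at the same settings to show what the uncleaved fusion looks like, since GFP will fluoresce either way.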